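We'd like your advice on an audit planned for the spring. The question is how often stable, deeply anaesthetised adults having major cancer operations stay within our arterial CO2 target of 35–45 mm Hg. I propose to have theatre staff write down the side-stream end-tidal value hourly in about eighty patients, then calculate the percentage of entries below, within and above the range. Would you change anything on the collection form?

Yes, change which breath they record. Normal breaths read around 5 mm Hg under arterial, so you would overcount low values and miss high ones. In patients who can tolerate apnoea, have the anaesthetist hold inspiration for 10 seconds and record the end of the following 4-second expiration. This clears the average underestimate and overshoots by only 1–2, though it doesn't demonstrate an absence of dead space. Individual errors reach about 8, which is large beside your range, so report the percentages as approximate. Use post-hold entries, and get blood gases for unstable or otherwise different patients and for treatment decisions within that margin.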